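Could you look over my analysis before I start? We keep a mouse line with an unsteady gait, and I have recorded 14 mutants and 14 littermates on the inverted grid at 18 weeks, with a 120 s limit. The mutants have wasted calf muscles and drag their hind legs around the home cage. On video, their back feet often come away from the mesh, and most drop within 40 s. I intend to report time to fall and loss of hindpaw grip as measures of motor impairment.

The usual approach is to time the fall and treat lost hindpaw contact as failure, and its flaw is that it can make healthy mice look impaired. That happens when the affected animals are uncoordinated but still strong. They keep their feet attached and pause, while healthy mice climb about and sometimes hang by their forelimbs, and both groups stay up for similar times.

Your mutants, however, have wasted calves and drag their legs. With weakness this marked, dangling feet are reasonably read as impairment, and the early falls give latency room to separate the groups. Go ahead with your plan.

1. Code the videos and give them to an observer who has not been told the genotypes. Agree beforehand on what counts as losing hindpaw grip.
2. Measure the time from inversion to falling, and make it your primary outcome. Note how many animals in each group reach 120 s.
3. Count losses of hindpaw grip, noting missed grasps and those that lead directly to a fall. Keep a littermate's ordinary climbing movements out of this tally.
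4. Divide each count by the time that mouse spent hanging. An animal that drops at 30 s has had only a quarter of the opportunity available to one that finishes.
5. Compare genotypes with the mouse as the experimental unit. For one hang per mouse, Kaplan-Meier curves and a log-rank test let you treat animals still hanging at 120 s as censored. Show the individual grip loss rates alongside them.

Read shorter latencies and higher rates of grip loss as worse function. Describe the wasting and dragging in the same report, since the result reflects a reduced ability to hold on and cannot by itself show whether coordination is also affected.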